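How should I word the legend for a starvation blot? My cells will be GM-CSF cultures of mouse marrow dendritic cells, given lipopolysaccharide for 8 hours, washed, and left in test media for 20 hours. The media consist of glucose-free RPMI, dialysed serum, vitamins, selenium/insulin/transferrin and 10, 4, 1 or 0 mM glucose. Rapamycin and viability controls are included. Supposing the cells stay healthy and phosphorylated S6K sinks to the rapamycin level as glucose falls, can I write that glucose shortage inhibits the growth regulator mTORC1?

Yes, that would be the correct reading. S6K is phosphorylated by mTORC1, and your rapamycin lane shows how much signal remains when mTORC1 is inhibited. Healthy cells that reach that level as glucose falls have turned the pathway off.

Starvation experiments in these activated dendritic cells mislead when galactose is supplied as a stand-in for glucose. Their glycolysis slows in galactose, but mTORC1 carries on and the energy sensor AMPK remains quiet. Someone using that medium would overlook the AMPK activation and mTORC1 shutdown that occur when the same cells simply have less glucose.

Your ingredient list contains no stand-in sugar. Glucose is the only thing you vary, so the treatment is the very shortage that your legend describes, and you need no additional condition.

Run the experiment as designed. List the glucose concentrations and the 20-hour interval in the legend, and if the bands behave as you suppose, write that glucose shortage inhibits mTORC1 in these cells.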